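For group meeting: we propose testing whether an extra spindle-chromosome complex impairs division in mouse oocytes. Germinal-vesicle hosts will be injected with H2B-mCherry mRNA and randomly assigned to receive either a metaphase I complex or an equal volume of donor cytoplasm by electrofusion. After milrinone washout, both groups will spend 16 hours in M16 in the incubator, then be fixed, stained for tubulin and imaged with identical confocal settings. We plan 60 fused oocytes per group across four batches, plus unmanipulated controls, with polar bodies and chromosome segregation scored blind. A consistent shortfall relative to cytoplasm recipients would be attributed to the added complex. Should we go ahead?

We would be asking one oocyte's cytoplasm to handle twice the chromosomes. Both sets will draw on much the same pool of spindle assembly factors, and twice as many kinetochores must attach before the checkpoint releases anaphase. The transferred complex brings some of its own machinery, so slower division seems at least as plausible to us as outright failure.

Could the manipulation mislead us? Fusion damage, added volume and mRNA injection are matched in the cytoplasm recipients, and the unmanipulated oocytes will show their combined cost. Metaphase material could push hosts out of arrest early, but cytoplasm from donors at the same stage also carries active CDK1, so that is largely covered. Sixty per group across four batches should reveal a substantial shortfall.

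Is there anything that both groups receive that could harm one more than the other? Excitation light is a candidate, since oocytes with twice the labelled chromatin might suffer more under identical settings. Here, though, they spend all sixteen hours in the incubator and reach the confocal only after fixation. By then each has either divided or failed to, so the imaging cannot create a shortfall.

The timing also suits the question. Mouse oocytes usually extrude a polar body several hours before our endpoint, so a deficit would mean arrest or a long delay, and either counts as impairment. A brief delay could pass unnoticed, which means we should word the result as division completed by sixteen hours. The stained chromosomes will show whether segregation accompanied extrusion.

We should go ahead as proposed, with sixty fused oocytes per group across four batches, unmanipulated controls and blind scoring. A consistent shortfall relative to cytoplasm recipients can reasonably be attributed to the added complex.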